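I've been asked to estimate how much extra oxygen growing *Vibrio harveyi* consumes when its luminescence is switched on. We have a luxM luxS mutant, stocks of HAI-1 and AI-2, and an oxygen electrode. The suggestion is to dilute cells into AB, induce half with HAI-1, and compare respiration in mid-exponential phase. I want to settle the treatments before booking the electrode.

My comparison only works if the induced cells really become bright. HAI-1 may not manage that. In a strain of this genotype, at this growth stage, it gives roughly one part in a thousand of the light from equimolar AI-2, though it about doubles what low AI-2 achieves. I could end up comparing two nearly dark cultures and calling luminescence free.

Experience differs from lab to lab, so I'll measure light first. I'll take three independent overnights, dilute them 1:100, and set up solvent, 0.25 µM D-HAI-1, 0.25 µM AI-2 and the pair. I'll read light per OD600 at exactly the culture age planned for the electrode. Dim HAI-1 wells won't make me discard the stock if it boosts AI-2.

Then I'll subtract the solvent control's oxygen uptake per OD600 from that of induced cells. Since these signals regulate more than luciferase, I'll call the difference the cost of induction as a whole.

If HAI-1 alone proves nearly dark and the pair is brightest, my electrode runs will compare both signals together against solvent.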